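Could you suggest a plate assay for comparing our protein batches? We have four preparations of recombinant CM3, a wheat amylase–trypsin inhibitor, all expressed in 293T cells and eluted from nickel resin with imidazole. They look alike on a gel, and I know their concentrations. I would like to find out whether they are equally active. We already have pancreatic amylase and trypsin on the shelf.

I would order yeast α-glucosidase. Despite its name, CM3 made in human cells can fail to inhibit either enzyme on your shelf, so good and bad batches could all read zero. α-Glucosidase is its best-supported target, although the evidence is limited enough that you should pilot it with your freshest batch.

First exchange the samples into 100 mM phosphate, pH 6.8, because imidazole can interfere. Mix 50 µL of each CM3 dilution with 50 µL of enzyme at about 0.1 U/mL and leave for 10–15 minutes at 37 °C. Add 50 µL of 1 mM p-nitrophenyl-α-D-glucopyranoside and read at 405 nm for 20 minutes. After subtracting no-enzyme slopes, calculate inhibition as 1 − (rate with CM3 / rate with matched buffer).

Inhibition should rise with dose, acarbose should inhibit, and a mock purification should do nothing. If those checks pass, rank the batches by the concentration giving 50% inhibition, with the lowest being the most active. If fresh protein has no effect, try α-glucosidase from another source before blaming the preparation.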